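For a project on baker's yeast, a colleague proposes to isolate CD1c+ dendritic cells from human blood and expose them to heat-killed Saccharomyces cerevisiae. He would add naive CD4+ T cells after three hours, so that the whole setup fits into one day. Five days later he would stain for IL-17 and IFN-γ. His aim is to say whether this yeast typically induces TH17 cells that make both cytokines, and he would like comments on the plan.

Adding T cells on the day of stimulation is customary, but it cannot separate what the yeast does from what the short priming interval does. With human monocyte-derived dendritic cells and either curdlan or heat-killed Candida albicans, the interval reverses the answer. About three quarters of IL-17+ cells make IFN-γ after 3 h of priming, compared with about a fifth after 48 h, because short-primed cells release too little active TGF-β.

That pattern is not established for blood CD1c+ cells with baker's yeast. The systems are close enough that 48 h is the place to begin, with a check built in as follows.

1. Divide each donor's dendritic cells between a main arm primed for 48 h and a control primed for 3 h, at the same yeast dose. Freeze naive T cells in aliquots so that both arms receive equivalent responders.
2. Wash both arms identically, count viable dendritic cells, and co-culture them 1:1 with the T cells for five days.
3. At the start of co-culture, give extra 3 h wells 20 ng/ml active TGF-β1. This tests whether supplying the cytokine removes the co-production he would otherwise ascribe to the yeast.
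4. Give extra 48 h wells 5 µg/ml anti-TGF-βRII to see whether co-production rises when TGF-β cannot signal.
5. Assay active TGF-β with reporter cells. An ELISA on acid-treated supernatant includes the latent form and will not answer this question.
6. Restimulate and stain, then report both the percentage of T cells that are IL-17+ and the percentage of those that are IFN-γ+.

If longer priming and added TGF-β1 both lower co-production, and receptor blockade raises it, his cells follow the known pattern. If the two intervals agree, he can report that the phenotype holds at both. He should revise the plan around the 48 h arm and attach a priming time to every statement about the yeast.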